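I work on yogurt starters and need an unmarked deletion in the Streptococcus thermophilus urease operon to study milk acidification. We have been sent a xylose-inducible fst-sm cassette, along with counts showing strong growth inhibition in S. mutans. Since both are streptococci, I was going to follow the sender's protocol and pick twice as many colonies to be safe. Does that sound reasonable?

Compare several sequence-verified variants at your urease locus before attempting the deletion. For several clones of each, divide CFU/mL without xylose by CFU/mL with it. Require at least 1,000 and normal uninduced growth.

Doubling your picks cannot cover complete failure. XylR(A7S) and XylR(A7T) differ by one residue and behave alike in S. mutans, yet in S. gordonii only A7T selects, a roughly thousandfold gap. That evidence covers one strain and cannot predict your starter's behavior. If your ratio is near one, change variants and try a second locus.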